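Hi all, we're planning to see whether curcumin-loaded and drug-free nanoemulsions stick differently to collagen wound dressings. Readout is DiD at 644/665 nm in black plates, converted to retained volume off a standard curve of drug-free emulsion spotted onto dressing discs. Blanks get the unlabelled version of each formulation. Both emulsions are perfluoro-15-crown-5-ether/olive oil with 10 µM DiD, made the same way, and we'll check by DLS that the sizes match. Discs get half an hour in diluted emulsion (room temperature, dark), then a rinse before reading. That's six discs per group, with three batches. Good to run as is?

Suppose the curcumin discs come out dimmer. You would read that as less emulsion retained, so what else could do it? Curcumin absorbs in the blue, far from 644 and 665 nm, which rules out meaningful screening of the light or resonance transfer from DiD. Any fluorescence it or the collagen adds is handled by your matched blanks. DLS covers droplet size, and half an hour in the dark leaves little opportunity for bleaching.

What remains is whether a microlitre of each emulsion is equally bright. Neither DiD nor curcumin dissolves appreciably in the perfluorocarbon or in water, so both crowd into the olive oil and the droplet interface. At those local concentrations, curcumin could quench the dye by contact or change its aggregation, and neither requires spectral overlap. Adding 10 µM DiD to both does not guarantee equal signal. If loaded droplets were 20% dimmer, your drug-free curve would report 20% less retention with identical sticking, and it could do so in all three batches. The unlabelled blanks cannot catch this, because they contain no DiD to be affected.

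Brighter curcumin discs would have the same ambiguity, since a more viscous environment or less dye aggregation can raise the signal. Even equal readings could conceal greater retention of dimmer droplets, although that takes more of a coincidence. I can't say that curcumin will shift the brightness, but it is a risk that would look exactly like the effect you are testing. Dye leaking through the water worries me much less, given DiD's long lipid tails and the short incubation.

So make one change before running it: spot a standard curve of the curcumin emulsion onto discs alongside the drug-free one, for each batch, leaving the standards unrinsed and reading them as wet as the samples. If the slopes agree, use a common curve. If they differ, convert each formulation with its own, which corrects the comparison without repeating the experiment. The rest can go ahead as written.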